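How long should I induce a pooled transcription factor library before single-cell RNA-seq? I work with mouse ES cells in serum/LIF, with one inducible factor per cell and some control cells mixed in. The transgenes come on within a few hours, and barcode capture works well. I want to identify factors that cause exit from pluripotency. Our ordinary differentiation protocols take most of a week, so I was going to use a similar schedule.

Harvest at about 24 hours. Your ordinary protocols allow time to form differentiated cell types, whereas this screen only needs to detect the start of a program. A potent factor produces that within 12–24 hours, despite LIF.

Longer induction works against you. Responding cells proliferate less and die more, while unresponsive cells fill the dish. Their relative share shrinks approximately as exp(−Δr × t), with Δr the net growth deficit and t the induction time. One lost doubling per day means about an eightfold drop by day 3, which can leave an excellent factor with too few cells to reach significance.

If your budget allows, add a sample near 72 hours for slow starters and keep the hits from both times. Show cell numbers alongside every score, and follow up fading factors individually.

This schedule has not been established across cell backgrounds. To check yours, induce several known strong and weak factors separately, measure markers, counts, and death at 12, 24, 48, and 72 hours, and take the first time with a clear response.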